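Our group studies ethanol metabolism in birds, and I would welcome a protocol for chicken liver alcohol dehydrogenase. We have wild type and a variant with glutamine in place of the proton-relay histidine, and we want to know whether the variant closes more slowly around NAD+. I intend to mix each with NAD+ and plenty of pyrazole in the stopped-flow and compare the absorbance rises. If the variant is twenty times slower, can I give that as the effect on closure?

That result would leave the slow step unassigned. In the horse liver H51Q enzyme, a step specific to pyrazole makes the limiting rate about 30-fold lower than with trifluoroethanol, mimicking a large closure defect. Whether your chicken variant does the same is unsettled. Plenty of pyrazole is no protection, because it speeds binding without speeding a later first-order step. You need concentration series with two chemically different traps.

1. Run both proteins at 25 °C under nitrogen, in 33 mM sodium sulfate and 0.25 mM EDTA at matched pH near 8. Use the following horse enzyme ranges as starting points.
2. With about 11 µM sites, vary pyrazole over 2–20 mM and NAD+ over 0.047–1.8 mM, recording at 293 nm.
3. With 2 µM sites, vary trifluoroethanol over 4–30 mM, again varying NAD+. Excite protein fluorescence at 290–295 nm and collect at 320–340 nm.
4. Fit each trace to an exponential plus a linear term. Obtain limiting rates from a sequential equation for pyrazole and a ping-pong equation for trifluoroethanol.
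5. Fit globally with the slow step before trap binding, and then after it. Reject any model that needs very different constants across traps for a step before trapping, since that step cannot depend on which trap comes next.
6. Take closure from the global fit of the fast trap's fluorescence. Call it model-dependent, because such data can also fit a scheme without closure before trapping.

The comparison that decides your question is the variant's slowdown relative to wild type with each trap. Should it persist with both, add 0.06–0.28 mM caprate, which need not deprotonate, and follow fluorescence before blaming closure. If your variant behaves like the horse mutant, expect most of the twentyfold gap to vanish with trifluoroethanol. In that case, report a pyrazole-specific defect and compare closure using the trifluoroethanol fits.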